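A killing assay is meant to tell me how well a nuclease cuts DNA. I read that in fission yeast, a cut near a dispensable chromosome end can leave nearly every cell alive, because the chromosome acquires a new end. Unless the cut is also lethal, a good enzyme looks idle.

Then I read about enzyme domains that activate amino acids. The usual isotope exchange screen can miss a working domain, probably because the label appears only when the reaction runs backwards, which that domain barely does.

Both tests ask for the event plus something else, and report nothing when only the something else is missing. Now for my own job.

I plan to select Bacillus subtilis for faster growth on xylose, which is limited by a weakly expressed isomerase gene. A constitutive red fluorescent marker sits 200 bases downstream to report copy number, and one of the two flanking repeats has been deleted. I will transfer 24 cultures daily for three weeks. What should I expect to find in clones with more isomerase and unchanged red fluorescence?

My test has a second condition too: the copied stretch must include the marker. Amplification corresponds to the cut or the activated amino acid, and carrying the marker along corresponds to dying or running backwards. Xylose rewards only the isomerase, so a duplication ending within those 200 bases could spread, and I would call it a promoter mutation.

In E. coli, deleting a repeat removes only the commonest route to amplification. Repeat-independent duplications can still outcompete rare promoter substitutions and omit an adjacent marker. For Bacillus this is a suspicion, so I should be ready for a mixture, in proportions I cannot predict.

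Brighter red will support amplification, but unchanged red will leave dosage open. I will minimize unselected growth, measure the isomerase gene by qPCR against a distant single-copy locus, with ancestral replicates defining one copy, and sequence the promoter in the same clones.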